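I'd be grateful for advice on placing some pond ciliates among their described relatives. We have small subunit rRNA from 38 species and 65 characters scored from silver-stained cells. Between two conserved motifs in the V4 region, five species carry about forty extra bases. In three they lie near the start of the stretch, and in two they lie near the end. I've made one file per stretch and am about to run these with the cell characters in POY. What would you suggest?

Those extra bases sit at opposite ends of V4, so they may belong to different helices. Within one fragment, POY could match them and unite five species on length alone. More broadly, leaving whole stretches free lets the alignment drift toward your cell characters and bury molecular disagreement, even with equal costs.

Begin by aligning the entire gene to ciliate secondary-structure templates, checking stems for compensatory changes. Enter all confidently homologous positions as prealigned, treating retained gaps as a fifth state. Only the doubtful regions should remain unaligned, each in its own fragment, with variable stem tips joined to their loops.

If the insertions occupy different helices, separate them. Score any additional helix once as present or absent, and leave out its bases if nothing corresponds to them. Then run the combined search with equal costs and morphology weighted one.

This strategy is not widely tested and will preserve any folding mistakes, so compare the outcome with trees from the fixed positions, the whole gene, and the cell characters before trusting a placement.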